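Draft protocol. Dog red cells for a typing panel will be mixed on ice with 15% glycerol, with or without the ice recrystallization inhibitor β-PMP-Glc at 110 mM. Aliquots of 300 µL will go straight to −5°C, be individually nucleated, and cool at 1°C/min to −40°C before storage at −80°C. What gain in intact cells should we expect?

Comments. Uneven supercooling is the obvious concern, but nucleating every tube takes care of it.

Less obviously, the cells meet their protectant only briefly, in the cold. A small molecule chosen for its action on ice may also act on cells, and can help or harm according to the contact before freezing. Why is unknown.

Under established red cell conditions, this glucoside helps after 5–10 minutes at room temperature, yet falls 10–20 percentage points below glycerol alone when incubation is cold or skipped. Suspect a loss in your dog cells too, which could make you discard a useful additive. Their window needs its own check:

1. Start with 10 minutes at room temperature, staggering additions to equalize exposure.
2. Compare 0, 5, 10 and 30 minutes, warm and cold, each with a matched glycerol control.
3. Titrate in both directions, since halving the dose can also reverse the benefit.
4. Adopt a condition only if it beats its control after thawing.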